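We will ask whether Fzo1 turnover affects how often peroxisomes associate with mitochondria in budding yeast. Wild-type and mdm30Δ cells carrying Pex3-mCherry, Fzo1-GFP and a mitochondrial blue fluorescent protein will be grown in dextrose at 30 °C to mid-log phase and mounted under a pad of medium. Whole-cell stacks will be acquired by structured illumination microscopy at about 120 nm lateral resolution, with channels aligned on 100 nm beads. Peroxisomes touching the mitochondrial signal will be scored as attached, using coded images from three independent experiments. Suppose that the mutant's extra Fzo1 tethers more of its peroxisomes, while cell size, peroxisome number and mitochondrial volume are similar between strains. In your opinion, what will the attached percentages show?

The mdm30Δ cells should show a higher percentage of attached peroxisomes than the wild type, on top of a substantial baseline in both strains.

Mdm30 is the F-box protein that promotes Fzo1 ubiquitination and degradation, so deleting it lets Fzo1 accumulate. If that extra Fzo1 tethers more peroxisomes, more will be touching a mitochondrion whenever a stack is taken. A tether spans roughly tens of nanometres, well below the 120 nm resolution, so these peroxisomes will score as attached. Bead alignment keeps channel offsets from creating or hiding contacts, and coding the images keeps expectations out of borderline calls.

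Some untethered peroxisomes will also score as attached, because a yeast cell is small, the nucleus and vacuole crowd the cytoplasm, and both organelles travel along actin cables. To create a false difference, however, this incidental proximity would have to be appreciably more common in the mutant. Cell size and mitochondrial volume, which largely set the crowding, are similar between strains, as is peroxisome number. Nothing here suggests that the mutant's cytoskeleton steers peroxisomes towards mitochondria, either. Incidental contacts should therefore form a broadly shared background.

Such a background narrows the gap while preserving its direction. As a rough illustration, suppose that true tethering rises from 30% to 50%, and that a quarter of the remaining peroxisomes touch mitochondria by chance. The scored values would be about 48% and 63%, still clearly higher in the mutant.

The design suits the question. Calculate the attached percentage for each strain in each experiment, and compare the strains using the three experiments as replicates. The size of the increase will depend on how many additional peroxisomes are tethered, but a consistent rise would support the conclusion that Fzo1 turnover normally limits how often peroxisomes associate with mitochondria.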